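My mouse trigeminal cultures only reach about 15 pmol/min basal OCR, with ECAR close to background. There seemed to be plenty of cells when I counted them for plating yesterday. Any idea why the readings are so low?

My best bet is that there are far fewer live neurons under the sensor than your count suggested. Trigeminal preparations are full of myelin fragments and small glia that inflate a hemocytometer count, and neurons detach easily during the change into assay medium. Sensory neurons also acidify the medium only modestly, so sparse wells would explain both readings.

The quickest check is to look at the assayed plate, if you still have it. Mostly debris and small cells points to the count, bare patches suggest washing losses, and a ring of neurons around the edge means they settled outside the measured area. Next time, photograph wells before and after washing, and stain a spare with calcein AM and propidium iodide.

If the count is the problem, spin the suspension through 15% BSA or a Percoll gradient and count only large, round, phase-bright cells. Assuming a 96-well analyzer, try 2,500, 5,000 and 10,000 neurons per well, accepting that one mouse will fill only a few wells. For attachment, use poly-D-lysine plus laminin, seed in a central 10 to 20 µL drop and top up after 45 to 60 minutes in the incubator. Leave about 30 µL behind at each wash.

If neurons are present but dying, shorten the digestion and triturate less, using a fire-polished pipette. If they are plentiful and healthy, check that the medium is bicarbonate-free, at pH 7.4, with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Keep HEPES at 5 mM or less, because extra buffering hides ECAR. A few wells of a familiar cell line will tell you whether the medium or cartridge is at fault.

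Aim for a basal OCR of roughly 40 pmol/min or more, with a clear fall after rotenone and antimycin. If yield keeps you below that, pool two or three mice into fewer wells. Should ECAR stay marginal, measure lactate release over several hours with a sensitive luminescent assay.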